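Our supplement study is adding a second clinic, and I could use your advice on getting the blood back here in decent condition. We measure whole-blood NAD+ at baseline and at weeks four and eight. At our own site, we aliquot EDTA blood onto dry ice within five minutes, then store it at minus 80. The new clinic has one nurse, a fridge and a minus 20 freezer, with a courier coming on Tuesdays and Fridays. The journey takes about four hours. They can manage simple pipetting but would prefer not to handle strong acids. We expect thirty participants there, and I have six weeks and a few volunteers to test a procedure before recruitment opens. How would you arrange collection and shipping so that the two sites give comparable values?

Give the clinic dry ice and copy your procedure, since NAD+ is unreliable at minus 20.

1. Have the courier replenish a vented, insulated chest in a ventilated room at each visit, starting with about 20 kg.
2. Freeze three 100 µL EDTA aliquots within five minutes, matching tubes and time since dosing across sites.
3. Ship on dry ice with a logger and store at minus 80. Extract each participant's visits together, adding extractant before thawing.

Beforehand, split blood from six volunteers between both procedures, including a Friday-to-Tuesday hold and the journey. Aim for agreement within 10%.

Test fixed-volume dried spots on NAD-stabilizing cards alongside as a fallback. If dry ice proves impractical and the cards pass, use them at both sites for new participants.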